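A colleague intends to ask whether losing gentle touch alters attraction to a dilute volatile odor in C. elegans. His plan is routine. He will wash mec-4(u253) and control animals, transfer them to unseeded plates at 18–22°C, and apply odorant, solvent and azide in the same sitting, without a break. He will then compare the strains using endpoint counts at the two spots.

The main revision I suggest concerns when the odor goes on. His mutant spends about 15 minutes in clumps after a wash, so his assay would be under way before it had dispersed. The final counts might be unaffected, but a gradient that fades during the holdup could make the mutant look less attracted.

He should load the plate centers, remove surplus buffer, and hold every strain for 15 minutes with nothing spotted. Persistent clumps would call for trying a longer hold across the board. Once he sees dispersal, he can apply 1 µL each of diluted odorant and ethanol on opposite sides, followed 5 minutes later by 1 µL of 1 M sodium azide per spot.

All plates should then stand for one fixed duration beyond two hours. Counting paralyzed animals in a stereomicroscope field at each spot gives (odor − control) / (odor + control). The trapped fraction will flag thin counts, and solvent-only plates will flag side bias.

He should describe this schedule as serviceable, since its superiority to an immediate start is unestablished. I recommend proceeding with the same hold for both strains.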